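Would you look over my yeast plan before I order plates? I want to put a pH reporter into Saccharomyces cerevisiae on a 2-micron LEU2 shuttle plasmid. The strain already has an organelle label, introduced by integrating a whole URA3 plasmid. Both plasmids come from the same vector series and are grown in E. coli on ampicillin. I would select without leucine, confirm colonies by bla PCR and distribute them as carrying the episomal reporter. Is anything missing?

A bla band appears whenever the cells contain that gene, whether on an episome or in a chromosome. Your organelle label brought its whole backbone along, so the starting strain already has the target. That PCR cannot confirm transformation.

There is also the question of location. In Bacillus subtilis hosts with leftover E. coli vector DNA, a matching shuttle vector may integrate and give selectable clones without free plasmid. That doesn't tell us how your yeast will behave, but the shared backbone makes it a risk worth checking.

Compare both maps, including the markers, and choose reporter primers that give no band from the starting strain. These will show presence only. Next, extract plasmid from several positives with a yeast protocol. Yeast preps usually contain too little to see directly, so recover the plasmid in E. coli, processing the starting strain as a negative control. Run the recovered DNA uncut and digested beside the original reporter plasmid. A match won't exclude an additional integrated copy.

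Distribute only clones that readily yield plasmid with the full expected pattern.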